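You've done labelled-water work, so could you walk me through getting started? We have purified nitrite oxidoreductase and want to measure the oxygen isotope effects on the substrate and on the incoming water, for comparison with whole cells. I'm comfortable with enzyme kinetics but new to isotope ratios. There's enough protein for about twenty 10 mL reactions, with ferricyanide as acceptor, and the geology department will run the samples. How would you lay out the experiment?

I'd run four waters in triplicate, at roughly 0, +25, +50 and +100‰, keeping four reactions for pilots and four for repeats. Add enzyme-free controls in each water to measure abiotic exchange and oxidation.

Start with 0.5 to 1 mM nitrite and 5 to 10 mM ferricyanide near pH 7.5 to 8, matching your whole-cell conditions where possible. Excess acceptor limits back reaction. Aim for 70% conversion within a few hours, taking six 1.5 mL samples from time zero onward. Measure concentrations, δ¹⁵N and δ¹⁸O of nitrite and nitrate, plus each reaction's water δ¹⁸O.

Remove enzyme by rapid ultrafiltration and freeze the nitrite aliquots at about pH 11, since acid drives oxygen exchange. Nitrate aliquots need nitrite removed with sulfamic acid, but remove ferri- and ferrocyanide first, because acid can release cyanide. Have geology test mock samples with known standards before you spend protein. They typically need 20 to 50 nmol per analysis.

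Nitrite δ¹⁸O against the logarithm of the fraction remaining gives the substrate effect, provided exchange is negligible. Nitrate takes two oxygens from nitrite and one from water, so mass balance then gives the water effect. At matched conversion, nitrate δ¹⁸O against water δ¹⁸O should have a slope near one third. If it is steeper, include exchange in the model.

Fit each reaction separately, plot both effects against water δ¹⁸O, and pool only if there is no trend. True effects are independent of the water, but rapid exchange that the model misses can make fitted ones drift with the label. Your purified enzyme may exchange little, so check it and the whole cells separately, and report any remaining drift as model uncertainty.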